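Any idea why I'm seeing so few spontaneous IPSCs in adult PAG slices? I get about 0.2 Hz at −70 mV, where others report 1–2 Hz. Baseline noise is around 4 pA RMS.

My best bet is that small events are hidden in the noise. At 4 pA RMS your detection threshold is probably 12–20 pA, and with a low-chloride internal, −70 mV is so close to reversal that most IPSCs would fall below it.

Check your internal first. If it is gluconate or methanesulfonate based, switch to about 130–140 mM CsCl and record at −70 mV in 10 µM NBQX and 50 µM D-AP5. With a low-chloride caesium internal, simply holding at 0 mV is the quickest test, as the frequency should jump.

If you already use high chloride, aim for about 2 pA RMS by lowering the bath level, checking the ground and filtering at 2 kHz. Keep series resistance below 20 MΩ. An amplitude histogram that piles up against your threshold suggests missed events, and template detection may recover some from existing files.

If events are large but still rare, release is probably low. Record at 32–34 °C, choose cells at least 50 µm deep, and try NMDG protective recovery, which helps adult tissue. Briefly raising potassium to 8–10 mM should increase the rate if the inputs are healthy.

Also compare the published methods with yours, since age, temperature, bath potassium and PAG column can all affect the frequency.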